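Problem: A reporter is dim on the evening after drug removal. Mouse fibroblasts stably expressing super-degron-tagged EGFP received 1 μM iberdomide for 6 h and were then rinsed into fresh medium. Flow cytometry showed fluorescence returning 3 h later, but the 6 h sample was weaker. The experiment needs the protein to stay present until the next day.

Remedy: Repeat with 10 nM iberdomide. After 0.1–1 μM, a brief rise followed by a fall is expected, and a second wash does not prevent it. Retained drug may be responsible, but this is unproven. Even with wild-type mouse cereblon, 10 nM depletes almost as quickly, and it lets the signal return to roughly 70% of baseline within 3 h and stay near there overnight. Check at 3, 6 and 24 h after washout against identically washed vehicle wells. Keep the lowest dose that depletes enough without a second decline.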